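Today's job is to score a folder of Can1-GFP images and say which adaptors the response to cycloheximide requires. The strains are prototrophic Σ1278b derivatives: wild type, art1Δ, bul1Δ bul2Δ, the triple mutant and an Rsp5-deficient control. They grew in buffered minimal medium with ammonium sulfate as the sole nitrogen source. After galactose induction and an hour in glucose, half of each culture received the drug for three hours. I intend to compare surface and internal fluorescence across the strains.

This comparison would mislead me if the cells had grown on proline, where cycloheximide can internalise Can1 without Art1 or Bul1/2. These grew on ammonium alone, however, with no arginine, lysine or histidine to bring Art1 into play. I can score them as planned.

For each cell, I will divide mean membrane intensity by mean internal intensity, then compare treated and untreated samples within each strain. If a deletion prevents the fall seen in wild type, I will report that requirement for this medium. I expect it to be Bul1/2.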